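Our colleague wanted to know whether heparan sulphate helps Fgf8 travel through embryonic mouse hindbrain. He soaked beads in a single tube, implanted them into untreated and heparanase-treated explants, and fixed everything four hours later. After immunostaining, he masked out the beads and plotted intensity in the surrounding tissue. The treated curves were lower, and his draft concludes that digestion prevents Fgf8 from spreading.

The conclusion is premature, because the mask hides the measurement needed to judge it. In digested tissue a bead may lose roughly half its Fgf8 signal over this interval while control beads stay bright. The surrounding gradient can exceed control early and then collapse, making good initial spread look like failure.

He should reopen the images, measure a thin band just inside each bead's margin, and subtract blank-bead background. Saturated beads need reimaging at one shorter exposure for both groups. He should also fix parallel sets at one, two and four hours and compare bead signal by treatment and time, with confidence intervals. Evidence from forebrain is too limited to set a safe window for hindbrain.

Profile areas and slopes can support a claim about tissue wherever the beads still match. Dividing the existing curves by bead brightness would not reliably repair them, since they also reflect earlier release. If the beads are depleted and he cannot repeat the work, the draft must say that source and tissue contributions remain unresolved.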